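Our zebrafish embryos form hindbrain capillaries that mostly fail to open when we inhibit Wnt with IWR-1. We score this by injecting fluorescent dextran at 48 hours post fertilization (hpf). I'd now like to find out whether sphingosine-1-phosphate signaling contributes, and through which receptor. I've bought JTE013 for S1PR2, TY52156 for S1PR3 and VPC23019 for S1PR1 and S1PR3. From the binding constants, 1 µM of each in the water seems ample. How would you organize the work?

Those targets and binding constants come from mammalian receptors, and they do not reliably predict what a drug blocks in a fish embryo. Expect TY52156 at 100 µM to act selectively on S1pr1, and VPC23019 at 50 µM to block S1pr1, S1pr2, S1pr3a and S1pr5a. JTE013 at 50 µM will probably resemble vehicle against excess S1pr2. Your dose is 50 to 100 times lower, so it may do nothing, and you cannot assume it restores mammalian selectivity.

Establish each drug's targets first.

1. Check which receptors your vessels express. Embryonic brain capillaries mainly express s1pr1 and s1pr5a.
2. Inject each zebrafish receptor's mRNA into a separate batch at the one-cell stage. Begin with 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a. Adjust until each gives a reproducible phenotype.
3. Split every batch among vehicle and the three drugs at the working concentrations above, treating from 5.5 to 24 hpf. Include the pairings that the labels say should be inactive, because these reveal unexpected targets.
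4. Compare the fractions affected, and choose a drug and dose that rescue only your intended receptor's phenotype.
5. Apply that drug with 20 µM IWR-1 from 29 to 48 hpf, alongside vehicle and each compound alone. Expect only about a quarter of capillaries to be perfused with IWR-1. TY52156 or VPC23019 should improve lumen formation, although either alone should leave vessels looking normal. Stop at 48 hpf, since later VPC23019 exposure causes brain bleeding.
6. Confirm the receptor by transient CRISPR knockout. For s1pr1, expect partial rescue.

These expectations rest on limited rescue evidence without binding measurements. Your own panel will establish selectivity only among the receptors you inject, and you can extend it to see whether lower doses work.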